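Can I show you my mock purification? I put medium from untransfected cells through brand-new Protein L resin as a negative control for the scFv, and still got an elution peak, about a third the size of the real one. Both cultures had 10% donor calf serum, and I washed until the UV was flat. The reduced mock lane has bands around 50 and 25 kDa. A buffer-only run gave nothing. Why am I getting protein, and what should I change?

Your mock peak is almost certainly bovine IgG from the donor calf serum. Bands at 50 and 25 kDa fit heavy and light chains, and new resin with a clean buffer run rules out carryover and makes ligand leaching unlikely. Protein L is usually listed as not binding bovine IgG, but this serum is rich in antibody, so capturing even a tiny fraction would give a peak. That could be weak binding of a kappa subset or, less likely, sticking to the matrix. A flat UV trace only shows that nothing more is coming off in that wash buffer.

To confirm it, run the mock and real eluates without reducing agent. IgG should move to about 150 kDa, while the scFv stays near 25 to 30 kDa, where it can hide the light chain on a reduced gel. A band near 50 kDa in the unreduced mock may be bovine kappa chain dimer, which can also come through Protein L. An anti-bovine IgG blot will settle whether you have IgG, and running fresh complete medium over the resin will show whether the cells contribute anything.

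The best fix is to collect without serum. The day after transfection, rinse gently twice, change to a serum-free medium that suits your cells, such as Opti-MEM for 293T, and harvest two to four days later. If they need serum, use 1 to 2% ultra-low IgG fetal bovine serum. You can also try ten column volumes of wash containing 0.5 M NaCl, although that mainly helps with nonspecific sticking. Clean the resin as the manufacturer directs, then repeat the mock under the new conditions.

Assume your existing prep contains the same IgG, perhaps a third of its absorbance, so the A280 overstates your scFv concentration. To rescue it, exchange the neutralised eluate into PBS, pass it over Protein G and keep the flow-through, checking recovery on a small aliquot first. Most of the IgG binds, while the scFv has no Fc and should pass through, as will any free kappa chains. Protein A is a poorer choice, since it binds bovine IgG less well and can retain VH3 scFvs. You can also use Superdex 75, where IgG runs near the void, well ahead of scFv monomer. Nickel resin is a good alternative if you have a His tag. Keep the mock eluate as a control for your binding assays.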